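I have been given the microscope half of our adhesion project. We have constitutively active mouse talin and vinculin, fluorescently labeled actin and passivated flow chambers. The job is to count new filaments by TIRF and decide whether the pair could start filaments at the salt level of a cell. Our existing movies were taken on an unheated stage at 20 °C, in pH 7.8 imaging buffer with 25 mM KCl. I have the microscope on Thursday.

If I just add KCl to our imaging buffer, I may film nearly empty fields for the wrong reason. Salt screens electrostatic binding, and in cool, alkaline buffer this pair can stop nucleating well short of cellular salt. Warmth and lower pH favor assembly, perhaps giving the complex more nuclei to stabilize. That chemistry holds on a coverslip as it does in a cuvette, so temperature, pH and salt must move together.

1. My main chambers will be at 37 °C and pH 7.0, with 100 mM KCl, 1 mM MgCl₂, 0.2 mM EGTA, 0.2 mM ATP and 1 mM DTT, plus our imaging additives.
2. I will use MOPS adjusted at 37 °C, prewarm the solutions and measure the chamber temperature. The objective needs heating too, since it draws heat through the oil.
3. I will film actin alone first, lowering its concentration until spontaneous filaments are easy to count.
4. I will count filaments per area at matched times for actin alone, each protein and the pair, titrating one partner in the low micromolar range. Each count gets divided by the actin-only count under identical conditions.
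5. The same aliquots will go through our old 25 mM KCl, pH 7.8, 20 °C assay to show that the complex works. Growing seeds would vouch only for the actin.
6. If both conditions fail, I will question the preparation and check that talin's autoinhibition is released and both vinculin head-tail contacts are broken.
7. If the warm chambers are positive, I will step toward 150 mM KCl at fixed temperature and pH, since activity above 100 mM is unestablished.

Capping can outlast nucleation as salt rises, so it gets a separate elongation assay with about 100 pM spectrin-actin seeds. Before saying anything about cells, I will also repeat with profilin, expecting far fewer filaments.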